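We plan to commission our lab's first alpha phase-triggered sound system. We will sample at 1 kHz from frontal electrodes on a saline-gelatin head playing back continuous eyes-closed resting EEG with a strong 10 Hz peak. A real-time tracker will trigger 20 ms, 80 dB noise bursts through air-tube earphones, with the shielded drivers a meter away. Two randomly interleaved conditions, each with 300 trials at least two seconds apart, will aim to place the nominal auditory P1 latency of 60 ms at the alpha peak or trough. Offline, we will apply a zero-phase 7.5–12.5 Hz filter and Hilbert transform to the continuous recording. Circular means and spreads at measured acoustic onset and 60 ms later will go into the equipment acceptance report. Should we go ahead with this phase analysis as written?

The part that gives me pause is the zero-phase filter, because it draws on samples from both sides of each time point. In a person, the sound evokes a response with energy in the alpha band, which can smear backward and bias the estimated phase at onset as well as at 60 ms.

But this head is gelatin. It has no auditory system, and the prerecorded EEG cannot respond to the bursts. There is no evoked P1 or phase reset, so the later samples are simply more of the signal the tracker was trying to predict. Using them improves the reference estimate.

Could the equipment add its own stimulus-locked signal? Air tubes and shielded drivers a meter away leave little route for electrical pickup, and I see no reason to expect brief 80 dB earphone bursts to shake the electrodes enough to rival strong alpha. That strong peak also makes Hilbert phase meaningful in the chosen band.

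I next wonder about timing. Measuring acoustic onset captures the tube and hardware delays, while filtering continuously avoids epoch-edge distortion. Two-second spacing is ample for an ordinary filter of this bandwidth, and random interleaving keeps drift from favoring either condition. The playback is real EEG, so the tracker also faces natural fluctuations in frequency and amplitude. The 60 ms point is only a nominal latency, but hitting a specified phase at that latency is exactly what the equipment is being asked to do.

Yes, I would go ahead as written. If the tracker works, I expect the two conditions to cluster about half a cycle apart, near peak and trough at 60 ms, probably with somewhat more spread than at onset. I am highly confident that this analysis is sound for the acceptance report.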